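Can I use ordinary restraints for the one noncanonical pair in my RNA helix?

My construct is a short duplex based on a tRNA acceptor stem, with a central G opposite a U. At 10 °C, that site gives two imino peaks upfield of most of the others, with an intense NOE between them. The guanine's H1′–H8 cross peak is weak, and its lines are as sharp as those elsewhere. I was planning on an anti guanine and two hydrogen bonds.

**Best answer:** Yes, restrain the guanine as anti and use the standard wobble bonds. A weak H1′–H8 peak becomes unreliable when two guanines face each other and trade syn and anti roles, because that exchange can broaden away the strong syn signal. Your guanine faces uracil, and its lines are sharp, so the usual interpretation holds. The intense NOE between the iminos also fits a wobble pair. Connect the guanine imino to uracil O2 and the uracil imino to guanine O6, then run your calculation.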